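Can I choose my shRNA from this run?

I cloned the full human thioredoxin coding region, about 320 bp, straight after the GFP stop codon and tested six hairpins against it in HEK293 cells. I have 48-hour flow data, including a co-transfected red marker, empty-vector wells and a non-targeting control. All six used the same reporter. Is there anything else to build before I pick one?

**Best answer:** A quick ranking by green alone would mistake uneven transfection for silencing, but your construct is fine. Splitting a target matters with inserts of around 1.5–3 kb, which can hide knockdown, especially far from GFP. Yours is only 320 bp, so go ahead.

For each colour, multiply percent positive by geometric mean. Divide by the empty-vector value, then calculate 100 × (1 − green ratio/red ratio). Pick your highest scorer, ideally above about 75% with a red ratio near one, and confirm that it lowers endogenous thioredoxin mRNA.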